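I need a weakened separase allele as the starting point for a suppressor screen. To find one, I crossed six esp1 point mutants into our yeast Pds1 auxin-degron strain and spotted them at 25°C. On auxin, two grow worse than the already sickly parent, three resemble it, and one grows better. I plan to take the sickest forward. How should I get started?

You may be choosing your most active allele. Degrons can leave some securin behind, and such cells can be sick from excess separase activity. Before screening, give the parent centromeric wild-type ESP1 or empty vector and compare growth on auxin. If extra ESP1 hurts, the mutant that grows better is your weak allele, and the two sickest are probably hyperactive. If it rescues, that reading does not apply, and no effect leaves the direction unknown. Crossing to pds1Δ cannot decide this, because both kinds of allele can worsen the deletion.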